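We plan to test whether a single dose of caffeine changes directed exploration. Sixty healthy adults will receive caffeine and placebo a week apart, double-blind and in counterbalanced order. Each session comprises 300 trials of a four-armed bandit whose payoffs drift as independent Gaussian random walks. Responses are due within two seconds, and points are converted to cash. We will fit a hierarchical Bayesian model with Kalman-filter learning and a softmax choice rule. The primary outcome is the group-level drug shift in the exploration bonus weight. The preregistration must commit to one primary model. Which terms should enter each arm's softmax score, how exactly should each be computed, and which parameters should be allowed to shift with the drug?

Sixty people with 300 trials per session should support a modest hierarchical model. The difficulty is that the exploration bonus depends on uncertainty, which in this task is determined entirely by choice history.

An arm chosen a moment ago has low uncertainty, and a neglected arm has high uncertainty. Any tendency to repeat choices therefore looks like a negative bonus, and a caffeine effect on repetition could masquerade as altered exploration. The score needs a perseveration term.

The customary term remembers one trial. If habit really fades that quickly, this suffices. If it lasts five or ten trials, the remainder mirrors the regrowth of uncertainty and contaminates the primary outcome. A decaying trace covers both situations, because it becomes the previous-choice indicator when its update rate reaches one.

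The two-second deadline worries me less, since practiced choices should usually be much faster. Counterbalancing handles average practice effects, and a week clears the dose. Freely estimated filter variances would trade off against the bonus weight, so I would fix the filter to the generating values.

Timing matters too. Means and variances must precede the current outcome. Only the chosen arm receives the Kalman update, after which every arm gains the diffusion variance, with any programmed decay applied. Missed trials get diffusion alone and contribute no likelihood.

I would preregister each score as beta times the predicted mean, plus phi times the standard deviation of that estimate excluding observation noise, plus rho times the choice trace, with no further temperature. Traces start each session at zero and move a fraction alpha toward one for the chosen arm and zero otherwise. All four parameters get participant-level drug shifts around group means, alpha on the logit scale, with the shift in phi primary. Beforehand, I would simulate caffeine changing only perseveration and check that phi stays put. I am fairly confident in this specification, though less sure of power for small effects.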